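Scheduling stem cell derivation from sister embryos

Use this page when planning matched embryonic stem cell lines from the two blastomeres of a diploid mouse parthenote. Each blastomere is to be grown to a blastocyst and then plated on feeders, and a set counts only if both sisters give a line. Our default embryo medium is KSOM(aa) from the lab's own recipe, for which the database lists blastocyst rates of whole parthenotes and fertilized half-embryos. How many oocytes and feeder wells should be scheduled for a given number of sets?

The usual approach is to multiply a database blastocyst rate by the derivation efficiency, but this grossly overestimates the number of sets. Both listed groups do well in home-made KSOM(aa), while parthenote half-embryos form blastocysts erratically, leaving few complete pairs to plate. The cause is unknown. This is established for B6C3F1 oocytes, strontium and latrunculin B activation, and atmospheric oxygen, so check other conditions by the same steps.

1. Order a commercial single-step human IVF medium. SAGE 1-Step, CSC and G-TL are among those that support blastocyst formation from these halves, and none is known to be best.
2. Split one activation batch within 5 hours of first cleavage, a window adopted from fertilized embryos. Put some pairs in each medium, never dividing sisters between media, because the pair is your unit of yield. Add whole parthenotes to help locate any failure.
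3. Grow each zona-free cell in 75 µL in a round-bottomed 96-well plate at 37°C under 6% CO₂ in air. Leave it for 72 hours without oil or medium changes.
4. Record pairs with two, one or no blastocysts. Survival after splitting is no guide, as almost every pair survives.
5. If halves alone fail in both media, review splitting and single-blastomere culture first. If whole embryos fail too, review what they share, including oocytes, activation and incubation.
6. Retain KSOM(aa) only if the halves do equally well in it. Otherwise change to the commercial medium, since every later step depends on this yield.
7. Plate the pilot's complete pairs and record the fraction giving two lines, because blastocyst formation does not guarantee derivation.
8. Divide the sets wanted by that fraction to get the blastocyst pairs needed, and allow two feeder wells per pair. Divide the pairs needed by your complete pairs per starting oocyte, which includes activation and splitting losses, to get the oocyte number.

Book donors and feeders only from these pilot figures.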